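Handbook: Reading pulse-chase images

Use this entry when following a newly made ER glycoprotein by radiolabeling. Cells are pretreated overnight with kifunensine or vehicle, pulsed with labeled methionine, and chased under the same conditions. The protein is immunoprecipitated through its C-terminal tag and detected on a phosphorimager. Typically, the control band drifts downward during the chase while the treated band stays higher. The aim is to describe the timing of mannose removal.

1. Look up how quickly the protein loses its signal sequence. Late cleavage removes about 2–4 kDa during the chase, which can resemble the trimming of several glycans.
2. Denature and halve every immunoprecipitate, then digest one half to completion with PNGase F. This is the essential control. Overexpressed EDEM1 can keep a shift after extended kifunensine exposure despite deglycosylation, possibly because cleavage is delayed. That cause is unconfirmed, and other proteins need their own check.
3. Keep all four samples from each time point on one gel, with the digests in neighboring lanes, because small offsets are easily missed.
4. At each time, calculate the undigested gap between conditions minus the digested gap. Plot this approximate glycan contribution, since the raw gap may combine two processes.
5. Follow up any residual gap by extracting microsomes with carbonate, which leaves anchored protein in the pellet. Check Triton X-100 solubility separately, as aggregates sediment too.
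6. Require direct evidence, such as N-terminal mass spectrometry of unlabeled material, before claiming signal retention. Another modification could also slow the band.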